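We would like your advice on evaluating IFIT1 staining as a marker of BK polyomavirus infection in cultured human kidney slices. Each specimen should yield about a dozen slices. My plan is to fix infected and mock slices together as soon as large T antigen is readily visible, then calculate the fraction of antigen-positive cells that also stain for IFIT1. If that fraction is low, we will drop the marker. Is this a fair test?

An overlap score comes from one moment in infection and one set of cells, and you are letting the virus choose both. That fails for APOBEC3 in BK-infected ureter cultures. Viral proteins are abundant at day 14, when APOBEC3 is all but invisible. By day 21 it is widespread, mainly in antigen-negative cells bordering those being extruded.

IFIT1 in kidney may or may not behave similarly, so find its timing directly instead of borrowing day 21. Divide your first specimen into infected and mock pairs, and fix them at intervals from the first viral staining through to visible cell damage. The mocks will show how much injury and IFIT1 come from culture alone. Co-label IFIT1 and large T antigen, alongside an IFIT1-positive control. At each harvest, score antigen-positive cells, adjacent negative cells and distant cells separately.

Should IFIT1 turn up mainly in neighbours, it could flag infected areas while identifying individual infected cells poorly. Spend the first specimen on this time course, and keep IFIT1 under consideration until you have examined the damaged foci.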